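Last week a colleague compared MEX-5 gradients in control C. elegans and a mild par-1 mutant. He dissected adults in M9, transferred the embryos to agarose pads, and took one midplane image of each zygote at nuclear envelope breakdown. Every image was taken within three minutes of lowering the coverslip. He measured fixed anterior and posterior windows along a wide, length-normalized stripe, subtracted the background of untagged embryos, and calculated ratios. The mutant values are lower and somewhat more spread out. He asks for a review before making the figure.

The analysis can go ahead as it stands. With a mild par-1 allele on agarose, the thing to check is whether embryos were compressed while they were still establishing polarity. Limited experience, from a single mutant, suggests that this can add variability that wild-type controls do not reveal. It concerns zygotes mounted before the maternal pronucleus starts migrating.

His timing excludes that possibility. Migration, meeting and centration together take well over three minutes, so an embryo at envelope breakdown that soon after mounting had already polarized when it was covered. There is nothing to discard or repeat on this account, and early compression does not explain the wider mutant spread.

The remaining choices are also sound. A single measurement stage avoids mixing gradients before and after mitotic fading, and untagged embryos supply the right background for (A − B)/(P − B). He should plot every embryo's ratio, give each strain's mean and standard deviation, and report the difference with a confidence interval, stating that it applies to nuclear envelope breakdown.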